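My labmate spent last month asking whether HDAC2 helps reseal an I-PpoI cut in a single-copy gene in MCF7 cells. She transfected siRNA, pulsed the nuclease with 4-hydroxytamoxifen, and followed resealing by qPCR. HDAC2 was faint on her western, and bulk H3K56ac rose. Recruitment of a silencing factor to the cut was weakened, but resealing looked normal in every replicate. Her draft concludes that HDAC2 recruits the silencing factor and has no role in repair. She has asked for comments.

The repair conclusion goes beyond the data, because nothing here shows that HDAC2 was missing from the cut. Her blots average over the cell, and a small surviving pool can still load a particular site. Consistent replicates could simply reflect the same incomplete depletion each time.

The silencing factor does not close this gap. Its recruitment may need much more HDAC2 than resealing does, so each outcome must be judged separately. For now, the draft should say that resealing was unchanged at the depletion achieved and that the requirement is unresolved.

The most valuable addition is a time course of HDAC2 and H3K56ac at the break. She should take cells before the pulse, at its end, and roughly 4, 16, and 24 hours on, dividing each sample for chromatin immunoprecipitation, western, and resealing qPCR. Identically transfected non-targeting cells should determine the final schedule, as transfection may move the recruitment peak. A lone early sample could miss delayed loading entirely.

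Both conditions need the same antibodies, IgG and total H3 controls, and confirmation of similar cutting. Her resealing primers cannot amplify severed molecules, so she needs a pair adjacent to the site and another far from any cut.

For each harvest, she should calculate residual occupancy as (knockdown percent input minus its IgG)/(control percent input minus its IgG), using only times with a clear control signal. Uncut samples will distinguish recruitment from resting binding. H3K56ac should be expressed relative to H3.

If HDAC2 stays near background and acetylation remains high throughout, normal resealing supports her claim. If HDAC2 builds up as acetylation drops, residual activity is likely, though its contribution to repair is unproven. She should then move to a knockout, degron, or catalytic inhibitor and recheck the site. This concern rests on limited work at one engineered locus, so only her own measurements can show how far it applies here.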